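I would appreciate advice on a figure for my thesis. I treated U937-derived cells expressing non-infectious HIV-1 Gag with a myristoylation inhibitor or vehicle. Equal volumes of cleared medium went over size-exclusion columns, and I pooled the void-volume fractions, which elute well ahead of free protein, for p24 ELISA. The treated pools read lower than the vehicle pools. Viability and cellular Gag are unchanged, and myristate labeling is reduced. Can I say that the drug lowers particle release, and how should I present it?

A p24 ELISA counts soluble and particle-associated Gag alike, so its meaning depends on what goes into the well. That becomes a problem when unfractionated medium is assayed after myristoylation is inhibited. In macrophage-like cells, total p24 can roughly triple while particles become undetectable, apparently because unassembled Gag is released in soluble form.

You assayed void-volume fractions, so the columns had already separated the particles from free Gag. Your readings reflect particle-associated antigen, and you can interpret the decrease in the usual way without adding a pelleting step.

Convert the readings with your standard curve, then multiply by the dilution factor and pool volume to get the amount recovered. Divide each treated amount by its matched vehicle amount. Plot the independent replicates with their mean and confidence interval, and label the axis "particle-associated p24, relative to vehicle". Show cellular Gag, viability and myristate labeling alongside, since they indicate that the drug acted without depleting Gag or killing the cells. You can then state that treatment lowers particle release.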